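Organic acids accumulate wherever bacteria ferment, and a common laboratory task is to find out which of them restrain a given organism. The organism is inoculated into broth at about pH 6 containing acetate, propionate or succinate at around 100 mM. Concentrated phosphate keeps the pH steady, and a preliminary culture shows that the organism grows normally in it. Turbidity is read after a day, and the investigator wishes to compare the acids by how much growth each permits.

Turbidity reflects the acid and the buffer acting together. A buffer that is harmless alone can greatly strengthen inhibition, or make a mildly stimulatory acid inhibitory. The preliminary culture cannot reveal this because it contains no test acid. Each acid must therefore be tested without added buffer and at several buffer concentrations.

1. Prepare every acid, and an acid-free control, with 0, 10 and 50 mM phosphate, adding 100 mM if you might need it. Use three independent cultures and uninoculated blanks. MES buffers better at pH 6 but requires the same test.

2. Adjust each complete medium to the target pH. Measure pH after sterilization and gas equilibration, and after growth.

3. Calculate ionic strength, I = ½Σcz², from each ion's molar concentration c and charge z, including counterions and titrant. Obtain dissociation from base/acid = 10^(pH − pKa). At pH 6, 100 mM sodium acetate or propionate contributes about 0.10 M, succinate 0.25 M and phosphate 0.13 M. Matching sodium does not equalize ionic strength.

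4. Make separate sodium chloride controls matching each acid's ionic strength. Avoid topping up every tube with salt, which might itself deepen inhibition. To investigate an interaction, also test the acid with sodium chloride replacing buffer at equal ionic strength.

5. Divide each blank-corrected turbidity by the acid-free value at the same buffer concentration. A changing ratio suggests an interaction. Test it by fitting turbidity against acid, buffer and acid × buffer. Model ionic strength separately, since these factors largely determine it.

6. Choose the weakest buffer holding pH within 0.2–0.3 units, and confirm that neighboring levels give similar acid effects. Counter drift first with less sugar, earlier readings or automatic titration. Report buffer-dependent effects separately with final pH, since drift could also explain them.

The evidence for this interaction is narrow, and ionic strength is only a possible cause. Even 50 mM is not guaranteed safe, so repeat the series whenever the strain, broth or pH changes.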